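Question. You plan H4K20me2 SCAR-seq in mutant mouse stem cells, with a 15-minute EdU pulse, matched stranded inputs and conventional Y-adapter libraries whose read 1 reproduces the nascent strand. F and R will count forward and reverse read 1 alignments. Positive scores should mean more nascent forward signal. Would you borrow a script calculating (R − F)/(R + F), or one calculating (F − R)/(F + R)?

Model answer. Uneven background coverage is handled by subtracting the inputs.

The scripts differ only in sign, and a signed comparison silently reverses whenever its two channels are mislabelled. That requires a step that exchanges them. IDT xGen UDI-UMI adapters reportedly supply one, by an unknown mechanism: they read out the nascent strand's complement, and so call for (R − F)/(R + F), confirmed with a control of known bias.

Here, however, read 1 reproduces the nascent strand, so F already means nascent forward. Negating the score would itself swap leading and lagging. Take the second script, (F − R)/(F + R), and interpret negative values left of initiation zones with positive values to the right as leading bias.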